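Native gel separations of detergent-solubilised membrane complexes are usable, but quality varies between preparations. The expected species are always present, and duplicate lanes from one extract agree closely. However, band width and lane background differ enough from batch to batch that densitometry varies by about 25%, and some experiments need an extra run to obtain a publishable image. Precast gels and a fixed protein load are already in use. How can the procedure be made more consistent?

Agreement between duplicates points to extraction, most likely a varying detergent-to-protein ratio. In priority order:

1. Assay membranes before solubilisation, then fix protein concentration, volume, time and temperature. Titrate once (roughly 1 to 3 g/g DDM or 4 to 8 g/g digitonin) and choose a ratio where small changes leave the pattern unaltered.
2. Use one detergent lot, especially for digitonin.
3. Wash and drain membranes consistently, keeping NaCl at or below 50 mM.
4. Clarify identically, ideally at 100,000 g for 15 minutes at 4 °C, avoiding the pellet.
5. Freeze membranes in single-use aliquots and solubilise fresh.

Extract a pooled reference alongside each batch and normalise to it. If it stays sharp while samples vary, standardise the harvest and membrane isolation next.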